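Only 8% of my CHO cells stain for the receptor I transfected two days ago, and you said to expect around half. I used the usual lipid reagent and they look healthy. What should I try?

Half may have been optimistic for this construct. Poor delivery is my first guess, so repeat with a GFP plasmid spiked in at 10% of the DNA, and stain both intact and permeabilised cells at 24 and 48 hours.

- If GFP is low, use freshly prepared endotoxin-free DNA, cells at 70 to 90% confluence and serum-free complexing. Try 2, 3 and 4 µL reagent per µg DNA.
- If the receptor appears only after permeabilisation, check that the epitope is extracellular and whether export needs a partner subunit.
- If GFP is high but both stains are low, test the antibody on known positive cells and sequence the plasmid.

Lift with EDTA, since trypsin can destroy the epitope. If expression stays low, select and sort a stable pool.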